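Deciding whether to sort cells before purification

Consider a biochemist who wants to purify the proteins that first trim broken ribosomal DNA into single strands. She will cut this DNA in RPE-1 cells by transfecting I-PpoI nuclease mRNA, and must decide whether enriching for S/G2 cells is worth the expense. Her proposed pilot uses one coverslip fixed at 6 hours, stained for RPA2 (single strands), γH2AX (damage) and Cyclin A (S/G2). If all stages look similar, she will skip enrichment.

That pilot could wrongly make enrichment look useless. In RPE-1 cells given I-PpoI mRNA, trimming is largely limited to S/G2 for 2 hours and emerges in G1 by about 4.

She should fix coverslips from one transfection at both 2 and 6 hours. At each time, she should compare nucleolar RPA foci per damaged cell between Cyclin A-positive and Cyclin A-negative cells, using inactive nuclease for each group's background. Late G1 signal should be reported separately. Because she wants the earliest-acting proteins, the 2-hour comparison should decide whether she enriches.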